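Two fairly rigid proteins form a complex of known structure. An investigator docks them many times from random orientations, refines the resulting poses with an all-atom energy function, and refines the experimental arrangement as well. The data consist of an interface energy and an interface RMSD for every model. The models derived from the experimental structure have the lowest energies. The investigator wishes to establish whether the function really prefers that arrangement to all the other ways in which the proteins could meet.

A refined pose reports only on its neighbourhood, since refinement draws it into a funnel from about 3–4 Å interface RMSD. The native starts within that range, but a rival must be hit by chance. If each short search hits it with probability p, then N searches all miss with probability (1 − p)^N. Depth does not guarantee a large p, so even 100,000 starts can miss the deepest basin. Polishing clusters cannot reveal it, and two halves of a run can agree while both lack it.

We therefore need trajectories that escape contacts and accumulate where energy is low. Replica exchange provides them by swapping poses between temperatures with probability min{1, exp[(1/kT₁ − 1/kT₂)(E₁ − E₂)]}.

1. Use unbiased, low-resolution, rigid-body moves. From a pilot scan, choose three temperatures spanning mostly bound to mostly unbound, with overlapping energies and about 25% swap acceptance.
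2. Because unbound partners drift, penalise centre separation harmonically beyond R1 + R2 + 8 Å, each R being a partner's largest centre-to-surface distance.
3. Run four independent, randomly started simulations of five million steps, attempting swaps and saving every 1,000. Cap the contact reward at −10 Rosetta units in two, because uncapped scoring overfavours large interfaces while capping erases local differences.
4. Drop the hottest level and interchain scores above +10. Coarse ranking is unreliable, so refine everything else, roughly 36,000 poses.
5. Superimpose the same monomers on the crystal complex and refine identically 1,000 times.
6. Plot interface energy, meaning complex minus separated partners, against interface RMSD. Measure recovery by counting decoys below both the reference's median energy and its 75th-percentile RMSD.
7. Check for repeated binding and unbinding, agreement between simulations, and densely populated funnels.

A clearly deeper non-native basin means failure, although clashes may be responsible if binding requires backbone movement. A converged search with the native clearly lowest earns a pass, and anything else is inconclusive. Passes stay provisional, because the coarse score can steer sampling away from all-atom minima.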